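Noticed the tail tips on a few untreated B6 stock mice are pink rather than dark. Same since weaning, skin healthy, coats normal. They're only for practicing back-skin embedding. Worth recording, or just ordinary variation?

It's ordinary variation. Unpigmented tail tips are common in C57BL/6 mice, sometimes along with a pale toe or two. Pigment cell precursors migrate outward during development and don't always fill the extremities, so the tip stays pink for life. With healthy skin, normal coats and no change since weaning, there is nothing to investigate, and it won't affect your back-skin embedding.

You don't need a formal record, though "pink tail tip since weaning" on the cage card may save someone else from wondering. I'd only mention it to the animal care staff if a tip became swollen, crusted or sore.

The color difference that will matter for your practice is on the back itself. Once clipped, B6 skin is pink where the follicles are resting and gray or black where they are growing, because nearly all the pigment there is in the follicles. Dark areas are thicker, with bulbs reaching into the fat, so they look quite different in section. Mice around seven to eight weeks old are usually evenly pink, while older ones tend to be patchy. Note which kind each piece came from, and try both if you can.

For flat, well-oriented blocks, clip the hair closely and spread the skin dermis down on card or filter paper without stretching it. Fix it in neutral buffered formalin for about 24 hours, then trim strips 3 to 4 mm wide running head to tail. Embed them standing on the long cut edge, which gives you full skin thickness with the follicles cut lengthwise, and section at about 5 µm. If the follicles come out as circles, check the strip direction and whether it has tilted in the mold.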